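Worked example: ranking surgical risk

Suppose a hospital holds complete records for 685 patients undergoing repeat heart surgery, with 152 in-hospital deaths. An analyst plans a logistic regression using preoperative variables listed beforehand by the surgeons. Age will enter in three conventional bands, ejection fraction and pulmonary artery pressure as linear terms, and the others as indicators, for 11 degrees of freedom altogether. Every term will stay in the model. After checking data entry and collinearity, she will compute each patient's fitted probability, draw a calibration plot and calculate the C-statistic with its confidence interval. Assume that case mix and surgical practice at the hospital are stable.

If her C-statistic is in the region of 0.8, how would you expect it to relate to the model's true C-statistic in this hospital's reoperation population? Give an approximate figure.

The true C-statistic should be only slightly lower, roughly 0.78 for an observed 0.80.

Because she evaluates the model on the patients used to fit it, some of its apparent performance comes from fitting noise. For that optimism to be large, she would need few deaths relative to the number of parameters, or a search through variables and cut points guided by the outcomes. Neither applies. She has 152 deaths for 11 degrees of freedom, or about 14 per parameter, the predictors and their forms were fixed beforehand, and no terms are dropped. With that much information and a fairly strong signal, a rough estimate of the optimism is 0.01 to 0.02.

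This is smaller than her ordinary sampling uncertainty, since the 95% confidence interval will extend roughly 0.04 either side. With case mix and practice stable, she can expect the model to rank this hospital's reoperation patients well, giving a patient who dies a higher predicted risk than one who survives in nearly four of five such pairs.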